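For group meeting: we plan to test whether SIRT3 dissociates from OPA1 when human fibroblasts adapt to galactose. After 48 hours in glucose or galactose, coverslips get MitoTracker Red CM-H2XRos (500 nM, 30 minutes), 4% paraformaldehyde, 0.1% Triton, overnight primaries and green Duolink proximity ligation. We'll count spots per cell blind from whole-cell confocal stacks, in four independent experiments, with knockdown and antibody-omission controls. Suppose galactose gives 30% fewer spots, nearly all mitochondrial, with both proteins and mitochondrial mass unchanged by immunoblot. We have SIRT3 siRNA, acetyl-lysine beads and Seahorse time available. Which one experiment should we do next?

Before choosing, we should ask what else could remove 30% of the spots. Less protein or fewer mitochondria would do it, but the immunoblots argue against both. Nonspecific signal is addressed by knockdown and antibody omission, and blind counting through whole stacks limits bias from changes in cell shape. Remodelled mitochondria could crowd spots together or restrict antibody access, which remains possible, although an adapting network usually elongates rather than clumps.

The MitoTracker is harder to dismiss. We are treating it as a neutral outline, yet CM-H2XRos is the reduced form, which must be oxidised in living cells and then accumulates according to membrane potential. Galactose pushes fibroblasts towards respiration, so the two groups may well load different amounts. The dye also attaches covalently to protein thiols, and at 500 nM it could become concentrated enough inside mitochondria to disturb them or interfere with antibody binding. Cells on galactose cannot readily fall back on glycolysis, and OPA1 processing responds to mitochondrial stress within minutes. Heavier red staining could also make faint green spots harder to call.

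Any of those effects could give fewer spots, still mitochondrial, with total protein unchanged. They would recur in all four experiments, and our specificity controls would not expose them. We do not know that the dye is responsible, but a 30% difference is small enough for it to matter. An OPA1 acetylation pull-down, with or without SIRT3 siRNA, would ask about consequences before we have secured the observation, and acetylation can change without dissociation. Seahorse would mostly confirm that the cells adapted.

Our next experiment should be to repeat the glucose and galactose proximity ligation with and without MitoTracker on parallel coverslips, counting whole-cell spots identically. If the drop disappears without dye, we attribute it to staining. If it persists, we have much better evidence of reduced proximity, though not yet proof of dissociation. We are unsure which result we will get, but confident this comparison comes first.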